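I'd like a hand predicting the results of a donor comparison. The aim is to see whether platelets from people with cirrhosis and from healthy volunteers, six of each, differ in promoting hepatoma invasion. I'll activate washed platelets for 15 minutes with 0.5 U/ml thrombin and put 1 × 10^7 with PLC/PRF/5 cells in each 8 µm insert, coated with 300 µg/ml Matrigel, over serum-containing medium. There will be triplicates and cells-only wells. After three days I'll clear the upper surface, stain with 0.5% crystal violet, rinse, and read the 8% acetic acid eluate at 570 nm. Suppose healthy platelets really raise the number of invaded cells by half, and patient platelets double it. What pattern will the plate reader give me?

Crystal violet stains whatever cellular material remains after swabbing, so A570 tracks the cells underneath, provided you stay in the linear range. Platelets can take up dye and are small enough for the pores, but Matrigel covers those pores, and thrombin-activated platelets clump on the upper face, which you wipe clean. The few that slip through should mostly fall into the well, adding little beside the much larger, nucleated hepatoma cells.

Expect cells-only wells lowest, healthy platelets intermediate and patient platelets highest, at roughly 1 : 1.5 : 2 after subtracting membrane background. Patient readings will average about a third above healthy ones, although individual donors may overlap. Average each triplicate and compare six donors against six.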